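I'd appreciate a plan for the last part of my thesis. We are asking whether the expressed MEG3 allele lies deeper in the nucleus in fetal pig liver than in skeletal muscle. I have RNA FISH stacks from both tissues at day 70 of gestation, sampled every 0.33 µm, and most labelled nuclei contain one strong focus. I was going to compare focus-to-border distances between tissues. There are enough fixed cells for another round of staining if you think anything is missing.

What is missing is the position of the MEG3 DNA. A lone, strong focus can be RNA that has built up away from its gene, so a difference between your tissues could reflect RNA localization alone. MEG3 generally stays near its locus in fetal pig muscle, but that does not validate it in liver. The concern rests on narrow evidence, chiefly H19 in muscle, and MEG3 being noncoding does not mean it will fail.

Run the following on each tissue.

1. **Record the RNA first.** Keep the cells three-dimensional and undenatured, hybridize biotinylated MEG3 probe, and develop with tyramide so that the label outlasts denaturation. Add an RNase control and, if available, a transcript already known to stay at its locus.
2. **Reveal the gene.** Repeat a brief permeabilization, denature, and hybridize a DLK1/MEG3 DNA probe in a contrasting colour. Acquire confocal stacks and exclude nuclei lacking either allele.
3. **Measure the separation.** Use d = √(Δx² + Δy² + Δz²), in micrometres, from the middle of each focus to the middle of the nearest allele.
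4. **Fix the threshold.** Three of your sections span about 1 µm. Make sure the control transcript lies within that distance.
5. **Summarize by tissue.** Give the full distribution and the fraction of foci at a locus. List nuclei with multiple foci separately, distinguishing foci at both alleles, which suggest biallelic expression, from outlying foci or chains, which suggest released RNA.
6. **Decide whether the comparison is valid.** This matters most. If foci consistently sit beside a locus in both tissues, compare border distances using the tagged DNA signals.
7. **Change tags if either tissue fails.** A distant focus cannot be credited to its nearest allele. Try nascent RNA from the linked, paternally expressed DLK1, after validating its location and independently confirming imprinting in that tissue. The unmarked locus is then presumably the maternal copy that expresses MEG3.

If the DNA hybridization cannot be completed, write the chapter about RNA focus position and say that allele position remains undetermined.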